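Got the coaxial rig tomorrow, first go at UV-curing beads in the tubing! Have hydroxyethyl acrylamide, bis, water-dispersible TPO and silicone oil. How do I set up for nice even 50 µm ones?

Keep the TPO powder low, as its surfactant can cause jetting even at 0.1 wt% powder. Try 25 wt% monomer, 0.5% bis and 0.001% powder (10 mg of a 0.1 wt% stock per gram), with 10 to 50 cSt oil containing about 2% silicone surfactant, such as DOWSIL RSN-0749. Use a 20 to 30 µm tip, prime with oil, and start near 20 µL/h aqueous and 300 µL/h oil, raising the oil flow to shrink the drops.

Keep them pinching off at the tip. If you get a thread and mixed sizes, slow both flows, use less powder or borrow some LAP to use at 0.3%.

Cure in FEP tubing at 365 to 405 nm, shielding the tip and syringe with foil. First time how long a drop takes to set under oil, then allow at least ten times that in the tubing, starting near 20 minutes. Your monomer and lamp may need more powder, but try longer exposure first.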